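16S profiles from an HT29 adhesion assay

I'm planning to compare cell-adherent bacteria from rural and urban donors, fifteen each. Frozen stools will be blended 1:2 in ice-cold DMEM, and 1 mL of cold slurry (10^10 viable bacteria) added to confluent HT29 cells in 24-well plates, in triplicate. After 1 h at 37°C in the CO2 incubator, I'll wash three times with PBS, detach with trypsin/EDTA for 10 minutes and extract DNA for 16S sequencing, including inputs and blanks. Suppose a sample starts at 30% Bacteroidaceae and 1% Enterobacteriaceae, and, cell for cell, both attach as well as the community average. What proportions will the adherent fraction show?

Sequencing 16S genes reports the relative amounts of bacterial DNA left after washing, whether the cells are alive or dead. A family's share of the adherent fraction therefore depends on its starting share, how well it attaches, and any multiplication during the assay.

Multiplication deserves a thought, because the incubator contains oxygen, which allows Enterobacteriaceae to grow while Bacteroidaceae cannot. To reshape the profile, though, they would need several generations: going from 1% to 10% takes between three and four doublings. These bacteria have been frozen, arrive in cold medium and have only an hour, much of which will be spent warming up and in lag phase. The brief trypsin step adds little. Such a dense slurry will also tend to use up its dissolved oxygen. Roughly zero to one doubling is realistic, and even a full doubling would only raise Enterobacteriaceae to about 2% and lower Bacteroidaceae to about 29.7%. Meanwhile, Bacteroidaceae generally tolerate an hour of oxygen exposure, and any that die while attached still contribute DNA.

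The adherent fraction should therefore show about 30% Bacteroidaceae and about 1% Enterobacteriaceae, essentially matching the sequenced input within ordinary replicate variation. Washing will greatly reduce the total number of bacteria, but families that attach at the community average will keep their proportions. Extraction and PCR biases are largely shared with the input, so you can compare the rural and urban adherent-to-input ratios as planned.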